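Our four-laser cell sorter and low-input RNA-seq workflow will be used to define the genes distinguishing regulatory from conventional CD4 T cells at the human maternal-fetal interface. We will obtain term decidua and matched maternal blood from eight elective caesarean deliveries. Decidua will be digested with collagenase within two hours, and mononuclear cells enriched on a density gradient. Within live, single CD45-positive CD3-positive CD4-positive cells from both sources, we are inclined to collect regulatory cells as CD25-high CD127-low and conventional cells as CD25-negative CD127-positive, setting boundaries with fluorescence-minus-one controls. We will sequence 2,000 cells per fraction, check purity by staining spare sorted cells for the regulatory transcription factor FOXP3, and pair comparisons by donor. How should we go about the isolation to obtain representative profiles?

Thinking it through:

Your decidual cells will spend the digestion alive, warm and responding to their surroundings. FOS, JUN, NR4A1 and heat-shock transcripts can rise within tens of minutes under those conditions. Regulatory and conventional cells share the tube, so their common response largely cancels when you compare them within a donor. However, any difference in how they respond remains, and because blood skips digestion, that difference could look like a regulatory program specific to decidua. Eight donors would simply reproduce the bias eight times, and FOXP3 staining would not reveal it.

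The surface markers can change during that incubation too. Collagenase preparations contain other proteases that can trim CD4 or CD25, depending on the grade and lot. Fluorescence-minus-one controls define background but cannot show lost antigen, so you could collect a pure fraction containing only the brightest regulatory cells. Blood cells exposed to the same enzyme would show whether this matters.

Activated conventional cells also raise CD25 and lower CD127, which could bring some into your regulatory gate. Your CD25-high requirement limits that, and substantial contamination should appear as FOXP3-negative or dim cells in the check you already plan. Purity says nothing about excluded cells, though, and you want representative profiles. If activation shifts these markers, your conventional gate discards activated effectors, making shared activation genes look regulatory. Might a regulatory gate designed for blood also omit part of its population? Nothing in your design can answer that in advance. It took experiments on decidua to suggest that some regulatory cells there express CD127, and that low CD26 often marks them better. That knowledge rests on little evidence, and findings differ between laboratories, so verify it locally.

Keep your gates for blood, but sort decidua without a CD127 restriction, taking CD25-high CD26-low regulatory cells and a separated CD25-low to intermediate conventional fraction. Validate this first on unsorted digests stained additionally for FOXP3 and Helios, comparing how completely and cleanly the old and new gates capture double-positive cells. Also stain and sequence digested and untreated blood, to flag enzyme effects. I am fairly sure the broader conventional gate will help, while the regulatory gain remains uncertain.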